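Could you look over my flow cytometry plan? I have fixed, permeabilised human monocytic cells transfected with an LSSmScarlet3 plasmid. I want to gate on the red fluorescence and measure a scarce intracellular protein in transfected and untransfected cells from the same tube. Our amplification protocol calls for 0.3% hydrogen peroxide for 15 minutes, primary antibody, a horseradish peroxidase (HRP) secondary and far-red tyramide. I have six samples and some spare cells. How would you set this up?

Run as written, your experiment could classify transfected cells as untransfected. Even that mild peroxide block can wipe out LSSmScarlet3 fluorescence, despite the protein's chemical stability. Partial loss would leave only the strongest expressers in your gate.

First, try a bright far-red conjugated secondary with no peroxide step. If it resolves your target, use it.

If you need amplification, pilot it on spare cells without the block. Include a tube given tyramide but no HRP conjugate, because monocytic cells can have considerable peroxidase activity of their own. Keep development brief, since tyramide buffer typically contains 0.0015–0.003% peroxide and reporter survival at that dose is not established.

If background makes the block essential, gate using a validated antibody against the reporter, raised in a different species from your other primary. Confirm that its epitope survives treatment.

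Whichever route you choose, run unprocessed, buffer-only and fully processed aliquots at identical detector settings. Divide the background-subtracted red signal after processing by that before. Trust a native fluorescence gate only if the positive percentage, including the dim tail, holds up.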